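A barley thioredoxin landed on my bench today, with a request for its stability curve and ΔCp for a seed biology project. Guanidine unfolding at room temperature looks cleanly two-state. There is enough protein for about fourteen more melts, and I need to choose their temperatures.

Two-state behavior may not survive cooling. In wild-type E. coli RNase H, apparent ΔG plateaus below 15°C, which drags fitted ΔCp down. Whether barley thioredoxin does anything similar is unknown to me, so I will run duplicates at seven temperatures, equilibrating cold samples at least overnight. I will fit the Gibbs-Helmholtz equation to the warmest five and predict the coldest two. If those miss systematically, in either direction, beyond replicate and prediction error, I will exclude them and say so. Otherwise they stay, because they strongly constrain the curvature.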